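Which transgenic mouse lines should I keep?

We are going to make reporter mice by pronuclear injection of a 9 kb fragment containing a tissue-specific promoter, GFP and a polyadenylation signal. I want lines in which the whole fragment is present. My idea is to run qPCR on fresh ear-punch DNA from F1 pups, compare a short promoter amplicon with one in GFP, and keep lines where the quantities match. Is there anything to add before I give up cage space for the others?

Matching quantities show only that those two little stretches are equally abundant. Injected fragments can be truncated or deleted at many positions, and damage that spares both amplicons leaves your ratio untouched. You could keep a line lacking half its promoter.

Design overlapping amplicons of about 1–2 kb across the fragment, with primers that distinguish it from the mouse's own sequence. Quantify each with a probe and a separate standard curve, then divide by GFP. Treat a repeatable fall in any single region as evidence of disruption. If all the ratios rise together, suspect damage to GFP itself.

Run around ten replicates of the intact fragment mixed into wild-type DNA to see where the threshold belongs. The 0.9 used for HPV in cervical samples is a reasonable first try, but its accuracy there need not carry over to mice. Check your calls against junction sequencing before culling anything.

Measure copy number as well, because a long array can hide one broken copy. Once the panel agrees with sequencing, give the cages to low-copy lines that are normal in every region.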